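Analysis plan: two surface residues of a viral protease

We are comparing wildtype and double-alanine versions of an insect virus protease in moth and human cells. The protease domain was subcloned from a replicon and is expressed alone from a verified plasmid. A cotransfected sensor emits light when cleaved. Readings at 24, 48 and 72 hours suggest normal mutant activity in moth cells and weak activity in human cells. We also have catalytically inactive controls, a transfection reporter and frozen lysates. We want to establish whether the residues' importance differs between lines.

The standard analysis divides mutant signal by wildtype signal in each host, and its weakness is the assumption that the mutant has remained mutant. In a replicon, that assumption can fail. Copying errors can restore wildtype sequence, which may dominate in one host by 48 to 72 hours and conceal a requirement common to both. Such experiments call for sequencing the RNA from the permissive cells.

Our protease is expressed alone from a plasmid. No viral polymerase copies its message, and cleaving the sensor gives that message no advantage. A rare wildtype molecule cannot become abundant, so we will use the standard analysis without sequencing RNA from the cultures.

1. We will subtract instrument background and divide each sensor reading by its transfection reporter reading, to correct for differences in DNA uptake.
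2. We will confirm that wildtype clearly exceeds the inactive control in each line. A narrow assay window could make a modest defect appear complete.
3. For each line and time, we will subtract the inactive control from both mutant and wildtype, then divide the corrected mutant value by the corrected wildtype value.
4. The primary comparison will use 24 hours, provided the sensor is not saturated. If it is, we will repeat with less protease plasmid, because a slow enzyme can catch up once substrate runs short.
5. We will estimate the difference in relative activity between lines with a 95 percent confidence interval, treating independent transfections as the replicates.
6. We will measure protease abundance in the lysates by immunoblot, to distinguish reduced accumulation from reduced activity.

A reproducible difference with comparable mutant and wildtype protein levels will be reported as a cell-dependent effect on cleavage. If the mutant protein is scarce only in human cells, follow-up work will address its stability there.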